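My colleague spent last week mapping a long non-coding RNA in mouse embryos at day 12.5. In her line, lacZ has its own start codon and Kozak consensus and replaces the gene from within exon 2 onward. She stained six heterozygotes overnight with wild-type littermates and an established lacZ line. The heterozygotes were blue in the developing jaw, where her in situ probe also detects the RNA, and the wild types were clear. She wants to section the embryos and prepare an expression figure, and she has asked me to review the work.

Most people would take the blue domain as the expression pattern and start sectioning, and here that is right.

The time to hesitate is when an unvalidated replacement begins in exon 1 and removes nearly the whole gene. Such an allele can produce a knockout phenotype and still fail to report, although its promoter remains. Hotair is the one direct example, and the loss of early regulatory or splicing elements is only a suspected cause.

Her replacement begins in exon 2, so the first exon and intron are still present. The stain also agrees with the endogenous RNA, and the clear littermates exclude background activity. She has no reason to build another allele or postpone the figure.

She should postfix the embryos, section through the jaw, counterstain lightly and record which tissues are consistently blue. The figure should show a heterozygote, a wild type and the in situ image together. Its legend should give the age, staining time and breakpoints, so that readers know which allele they are seeing. I recommend proceeding as she proposes.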